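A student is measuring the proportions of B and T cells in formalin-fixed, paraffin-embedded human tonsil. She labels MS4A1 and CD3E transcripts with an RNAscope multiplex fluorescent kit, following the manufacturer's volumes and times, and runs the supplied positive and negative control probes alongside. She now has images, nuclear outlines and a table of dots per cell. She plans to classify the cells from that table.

Question 1. When is diluting an amplification reagent worth trying for RNA detection in such tissue?

Answer. It is worth trying in overnight hybridization chain reaction. There, the standard 60 nM of each hairpin can add spurious signal, probably through hairpins that lodge in the section or assemble without an initiator. Using 6 nM overnight reportedly lessens this while leaving countable dots.

Question 2. Does that reasoning give her grounds to restain?

Answer. It does not, because RNAscope builds its signal through sequential binding of preamplifiers and amplifiers, followed by enzymatic dye deposition. Her sections never sat in a pool of polymerizing hairpins. Diluting the kit's amplifiers would depart from its validated conditions and could cost sensitivity.

Question 3. What should she do with her table?

Answer. She should analyze it as planned. After confirming that both controls meet the kit's criteria, she removes autofluorescent cells and sets cutoffs above the negative control counts. She then checks that B cells concentrate in follicles, inspects double positives for segmentation errors, and reports each proportion.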